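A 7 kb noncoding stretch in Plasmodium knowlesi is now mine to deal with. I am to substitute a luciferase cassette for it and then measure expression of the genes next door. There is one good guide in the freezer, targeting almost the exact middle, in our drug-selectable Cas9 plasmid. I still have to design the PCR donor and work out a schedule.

My first instinct is to find a guide for each end, but knowlesi doesn't require that. Editing among survivors fades slowly as the arms move outward, and mine will be 3.5 kb from the cut. Standard 400 bp arms become poor and erratic by 5 kb, and 800 bp brings much of the yield back. I can't predict my exact fraction from a pattern known at one locus, but leftover unedited parasites would blur my expression measurements. So it's the freezer guide, 800 bp arms, and genotyped clones before I extract any RNA.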